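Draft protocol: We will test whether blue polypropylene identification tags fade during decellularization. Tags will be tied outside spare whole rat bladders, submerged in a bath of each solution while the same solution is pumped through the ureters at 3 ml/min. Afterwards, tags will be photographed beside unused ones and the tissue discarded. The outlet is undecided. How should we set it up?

Comments: Detergent attacking the plastic itself is no concern, since polypropylene resists these solutions.

Pumping into an elastic pouch with a tight exit distends it, probably injuring the wall and trapping debris. Rat bladders emptying through the urethra lose matrix and retain DNA, which is why the apex comes off for scaffold work. That may well happen here. However, only tag colour is scored, and the tags meet the same solutions whatever becomes of the wall. The natural outlet will do.

1. Leave the bladder whole, draining through the urethra.
2. Run 1% Triton X-100 for 6 hours, water for 1 hour and 1% SDS for 2 hours.
3. Rinse for 24 hours, then photograph the tags.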